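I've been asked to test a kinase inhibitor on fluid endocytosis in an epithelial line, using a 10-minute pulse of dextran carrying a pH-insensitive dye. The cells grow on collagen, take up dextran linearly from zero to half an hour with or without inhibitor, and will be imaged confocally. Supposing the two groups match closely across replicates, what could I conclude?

Acid quenching would be most people's concern, but this dye doesn't respond to pH.

What gives me pause is reading an inward rate from a final content. That fails when enough material escapes during the measurement for a change in escape to offset a change in entry. S2R+ cells shed about 40% of their dextran in five minutes, and Latrunculin A slows both directions. Its large uptake defect therefore needs a one-minute pulse and a separate efflux assay to be understood.

But appreciable escape would bend the uptake curve towards a plateau. Both of my curves are straight from the start until well past ten minutes, so my signal is proportional to entry. I'll keep the planned pulse. If the confidence interval is narrow and includes no change, I'll conclude that this dose has little or no effect on fluid entry.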